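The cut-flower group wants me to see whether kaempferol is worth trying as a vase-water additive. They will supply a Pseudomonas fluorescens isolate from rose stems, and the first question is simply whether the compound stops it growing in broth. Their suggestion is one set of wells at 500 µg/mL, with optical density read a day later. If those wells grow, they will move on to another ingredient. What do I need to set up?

Above all, I need lower doses. In Staphylococcus aureus broth cultures, kaempferol inhibits within a narrow window, and turbidity comes back at just two to four times the minimum inhibitory concentration (MIC). Labs don't all get the same result, and my organism is different, so I won't assume either a window or steadily increasing inhibition. Checking this isolate across the range takes one plate, whereas growth at 500 µg/mL would tell me about that dose alone.

I'll start with 10.24 mg/mL kaempferol in DMSO and halve it serially in DMSO down to 0.16 mg/mL. Each level gets three wells, with 10 µL per well made up to 200 µL with Mueller-Hinton broth carrying about 5 × 10^5 CFU/mL. That covers 8 to 512 µg/mL at a uniform 5% DMSO.

I need untreated growth controls, plus DMSO-only controls to show whether this isolate tolerates the solvent. Every concentration also needs its own blank without cells. Kaempferol is yellow and dissolves poorly, and any particles will add to the optical density.

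The S. aureus procedure uses 37 °C, but I'll incubate at 28 °C to suit P. fluorescens. At 20–24 hours I'll read OD600 across the whole plate and subtract the blanks, however cloudy the top wells look.

If stronger doses inhibit less than weaker ones, I'll confirm that with colony counts. Precipitation would be one possible explanation, but I can locate an effective dose without settling the cause.

My report will list the lowest concentration that prevents growth and any higher ones that allow it. If all of them allow growth, I'll give MIC > 512 µg/mL with the range tested. Otherwise, I'll recommend taking the inhibitory concentrations into a vase trial, even if the top dose fails.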